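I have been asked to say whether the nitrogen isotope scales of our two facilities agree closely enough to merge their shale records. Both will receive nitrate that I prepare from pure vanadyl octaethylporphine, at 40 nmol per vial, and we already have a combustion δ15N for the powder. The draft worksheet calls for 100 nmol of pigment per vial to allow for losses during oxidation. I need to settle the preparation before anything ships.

Nitrate reliably carries its parent pigment's δ15N only when conversion is essentially complete. A partial digest may fractionate, and differences between vials could then pass for an offset between facilities. Adding extra pigment would not cure that.

The worksheet assumes that nine tenths of the nitrogen stays behind. Yet this compound, insoluble as it is, oxidizes almost completely without ultraviolet treatment when persulfate is strongly alkaline. Low yields probably reflect insufficient base.

I will therefore make 0.05 M recrystallized K2S2O8 in 0.5 M NaOH and load 40/4 = 10 nmol of pigment. The drafted amount would overshoot tenfold. Each portion gets dried in a combusted vial, tightly capped with 1 mL of reagent, and autoclaved for 55 minutes at 120°C.

Support for this recipe is narrow, so before shipping I will verify by chemiluminescence that spare vials hold about 40 nmol above the blank. Then I can compare each facility's blank-corrected δ15N with the other's and with the combustion value. None of this licenses dropping irradiation for the shale extracts themselves.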